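Anyone who grows organoids would expect to find them in the gel where the cells were plated. With the adrenal tumour pheochromocytoma, though, cells wander out and organoids develop outside. Collect only the gel and you underestimate the yield. More generally, a routine for keeping one fraction fails when the target favours another.

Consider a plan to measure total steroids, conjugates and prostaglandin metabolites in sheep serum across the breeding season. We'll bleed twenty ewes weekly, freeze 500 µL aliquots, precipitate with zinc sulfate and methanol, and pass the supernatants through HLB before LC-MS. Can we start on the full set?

We too are trusting one fraction. The supernatant is our gel, and the protein pellet is the rest of the well. Hormones bound to protein may end up there, leaving us to mistake a weak signal for an inactive ovary. Stray organoids can be rinsed up afterwards, but these molecules are better released in advance.

In plasma, proteinase K before precipitation raises recovery, probably through such release, while phosphoric acid can depress it. For sheep serum that is grounds for a pilot. Digest some aliquots with 0.4 mg/mL enzyme and 5 mM calcium chloride, at 37 °C for 15 minutes. Precipitate, load at 25% methanol, and keep the digestion if raw endogenous signals beat those from untreated aliquots.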